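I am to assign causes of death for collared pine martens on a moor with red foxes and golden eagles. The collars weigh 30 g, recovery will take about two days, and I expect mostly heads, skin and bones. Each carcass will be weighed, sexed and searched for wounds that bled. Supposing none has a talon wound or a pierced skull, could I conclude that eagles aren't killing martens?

My evidence is edible, and it will lie outdoors before I see it. Whenever a record can be destroyed between event and inspection, a blank may mean either that nothing happened or that the trace has gone. Here the record is bruised flesh, which killer and scavengers both eat. I would probably undercount eagle kills, and might clear eagles altogether.

So no, I couldn't conclude that. I need somewhere that feeding may spare. Arctic foxes killed by eagles sometimes hold feathers in the mouth, probably from biting back, even when the wounds are gone. For martens that is only a suspicion, to be checked against any deaths confirmed by tracks or cameras.

Before moving each head, I'll note whether the jaws are closed, open them, photograph any feathers and store them dry for identification. Then I'll skin the neck and shoulders for punctures with hemorrhage, however sound the skull. Severed ribs won't implicate a fox, since feeding eagles cut them too. Eagle feathers in the mouth, with no sign of another killer, will count as probable eagle predation, and feeding signs alone as undetermined.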